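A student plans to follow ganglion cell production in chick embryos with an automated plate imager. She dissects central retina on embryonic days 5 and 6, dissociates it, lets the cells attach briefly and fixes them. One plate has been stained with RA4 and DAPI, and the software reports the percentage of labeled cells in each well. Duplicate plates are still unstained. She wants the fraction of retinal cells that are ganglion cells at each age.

**1. Does the software's percentage answer her question?**

No. Amacrine, horizontal, bipolar and photoreceptor precursors all carry the RA4 antigen for a time, and the imager scores them along with ganglion cells. By day 6, RA4 also misses most ganglion cell bodies, so even the trend between ages could mislead. Neurofilament-M labels the same range of precursors. Returning to sections would not rescue either stain, because amacrine and horizontal precursors travel toward the vitreal surface just as ganglion cells do.

**2. What should she do with the duplicate plates?**

Above all, she should identify the cells with a different antibody.

- She groups samples by Hamburger–Hamilton stage, since day 6 alone covers stages 27–31.
- She uses cells from a consistent region 50–600 µm from the optic nerve head, because the center matures first.
- She applies mouse anti-Islet1, initially at 1:50, with rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 can replace Islet1 if used throughout.
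- She scores Islet1-positive cells lacking Prox1, which removes a small horizontal cell contribution.
- For day 6, she co-stains for choline acetyltransferase (ChAT) and rejects positive cells, or cross-checks with Brn3a. The earliest cholinergic amacrine cells also have Islet1 without Prox1.
- She divides accepted cells by all intact DAPI-stained nuclei for each embryo.

**3. How can she check the answer, and how far does it extend?**

Spare wells from each age should show no overlap between her marker and AP2α, which labels many amacrine cells. Cholinergic cells lack AP2α, so this cannot replace ChAT. Islet1 and Hu C/D should largely agree on day 6, and sections can reveal whether dissociation lost cells selectively. These identities rest on colocalization without lineage tracing, so the fractions are estimates. For day 7 onward, she must validate a more specific marker such as Brn3a, which may miss some ganglion cells.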